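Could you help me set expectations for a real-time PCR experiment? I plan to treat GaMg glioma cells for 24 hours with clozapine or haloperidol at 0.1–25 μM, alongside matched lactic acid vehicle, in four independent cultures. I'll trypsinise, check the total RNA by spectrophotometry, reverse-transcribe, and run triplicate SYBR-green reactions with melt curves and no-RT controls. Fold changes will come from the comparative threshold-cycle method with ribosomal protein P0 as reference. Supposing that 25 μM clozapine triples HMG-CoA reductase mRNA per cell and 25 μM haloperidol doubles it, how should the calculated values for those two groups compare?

Your calculation gives the change in HMG-CoA reductase mRNA divided by the change in P0, so the main question is whether either drug moves P0. Ribosomal protein transcripts can shift with growth arrest or severe stress. To erase the gap between your groups, though, clozapine would have to raise P0 by 50% relative to haloperidol, about 0.6 cycles. P0 mRNA is abundant, long-lived and not a recognised SREBP target, and much of its short-term regulation is translational. A differential shift that large within 24 hours is unlikely, and your raw P0 threshold cycles at equal RNA input will give you a useful check.

I also considered whether something carried through the handling could distort the signal. Both drugs absorb ultraviolet light and accumulate in cells, but washing and RNA purification should leave too little to affect the spectrophotometry, enzymes or SYBR fluorescence. Any small loading error cancels through P0 anyway. Lactic acid is buffered and matched in the controls, while trypsinisation is brief and common to all groups. Your no-RT controls cover genomic DNA, including P0 pseudogenes.

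You should therefore get about threefold for clozapine and twofold for haloperidol, assuming the usual near-doubling per cycle for both amplicons. Those correspond to ΔΔCt values of about −1.6 and −1.0, with clozapine roughly 1.5 times higher. Individual cultures may overlap, but the group means should preserve that order and approximate size.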